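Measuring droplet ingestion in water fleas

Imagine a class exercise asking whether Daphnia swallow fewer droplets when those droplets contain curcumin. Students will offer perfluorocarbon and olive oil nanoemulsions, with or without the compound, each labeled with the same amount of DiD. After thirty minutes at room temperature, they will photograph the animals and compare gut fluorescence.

Students could report avoidance when the animals ate equally. DiD emulsions can be duller with curcumin despite distant spectral peaks, while DiR versions stay similarly bright. The evidence is scant and confined to one cell-free formulation.

Beforehand, make both emulsions at least in duplicate, on one day from one dye stock. Store them alike and photograph them together, undiluted and in twofold water dilutions down to 1:16. Keep DiD if the signals match within batch variation. If the curcumin version is consistently duller, put DiR through the same test.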